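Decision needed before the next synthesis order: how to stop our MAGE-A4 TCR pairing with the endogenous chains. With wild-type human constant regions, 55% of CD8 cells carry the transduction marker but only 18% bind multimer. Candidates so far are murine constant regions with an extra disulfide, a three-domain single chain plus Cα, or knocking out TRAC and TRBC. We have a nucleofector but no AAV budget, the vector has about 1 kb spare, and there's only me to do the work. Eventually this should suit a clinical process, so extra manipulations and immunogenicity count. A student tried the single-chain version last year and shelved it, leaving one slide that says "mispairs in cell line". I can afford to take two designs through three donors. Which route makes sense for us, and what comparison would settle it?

I'd lead with murine constant regions plus the extra disulfide. They improve both pairing and competition for CD3, add essentially no length, and have clinical precedent. Anti-mouse responses occur, though their effect on efficacy is unclear.

Make the second design human constant regions with the disulfide, combined with TRAC/TRBC knockout. Cas9 ribonucleoprotein needs no AAV, but adds a manipulation and translocation testing. Recode the guide sites before ordering. Skip the single chain this round, as it can still recruit endogenous α and would need its own validation. The slide alone doesn't condemn it, though: a lone α in TCR-negative cells has no other partner, which overstates mispairing. If you revisit it, retest with a competing full-length β and Cα.

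Use matched β-2A-α vectors in three donors, with your current construct and untransduced cells as controls. Transduce a day after activation, nucleofect about two days later, and read at days 10 to 14. Also edit a small aliquot of the murine arm, since a large gain in multimer binding would reveal residual interference.

Compare the multimer-positive fraction of marker-positive CD8 cells, currently about a third, at similar copy number. Add peptide titration, cell yield, and killing of HLA-matched MAGE-A4-positive and negative lines.

I'd choose the unedited murine design if it reaches roughly 70% in every donor and kills comparably. Choose editing if it consistently wins on function. If murine sequence proves unacceptable, minimally murinised constants are the fallback.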